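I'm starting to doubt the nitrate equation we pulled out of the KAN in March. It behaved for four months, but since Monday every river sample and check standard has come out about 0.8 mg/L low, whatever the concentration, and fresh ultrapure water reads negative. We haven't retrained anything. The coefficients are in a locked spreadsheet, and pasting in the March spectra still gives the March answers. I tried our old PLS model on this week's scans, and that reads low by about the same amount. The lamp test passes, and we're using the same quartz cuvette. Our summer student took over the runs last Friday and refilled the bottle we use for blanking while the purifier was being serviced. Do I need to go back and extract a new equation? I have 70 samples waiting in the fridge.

No, keep the equation. The refilled blank bottle almost certainly contains nitrate or another UV absorber, which is being subtracted from every scan. That explains the constant offset in both models and the negative ultrapure reading.

- Blank on fresh ultrapure water from a clean container, then scan the bottle water. A reading near +0.8 mg/L confirms it.
- Replace the bottle, reblank, and run low and high standards. If they pass, run your 70 samples, oldest first, checking holding times.
- If the offset persists, clean the cuvette, try independently sourced water, and check that the software isn't reusing a stored baseline.

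Flag everything run since Friday, and save the suspect water, because its spectrum may let you correct results for samples you can't rerun.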